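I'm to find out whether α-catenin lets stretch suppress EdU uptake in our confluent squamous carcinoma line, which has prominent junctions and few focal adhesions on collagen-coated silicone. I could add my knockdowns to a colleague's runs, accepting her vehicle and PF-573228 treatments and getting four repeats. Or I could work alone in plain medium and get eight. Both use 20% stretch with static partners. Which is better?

Either way, I'm disturbing two things to learn about one. If their effects oppose each other, extra repeats only measure the remainder more precisely.

Besides loading junctions, stretch can activate focal adhesion kinase (FAK) at matrix contacts, even inconspicuous ones. Its growth signal probably cancels the junctional inhibition, so plain medium might leave no decrease for knockdown to abolish, and I'd call α-catenin irrelevant.

Her compound inhibits FAK, so I'll join her runs. Control and α-catenin knockdowns must both get it, stretched and static alike, from two hours before stretch through EdU labelling, starting at 10 µM. Since results elsewhere conflict, I'll verify that basal FAK phospho-Tyr925 rises with stretch in vehicle and stays down with drug. Then I'll look for a fall in labelling that disappears without α-catenin.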